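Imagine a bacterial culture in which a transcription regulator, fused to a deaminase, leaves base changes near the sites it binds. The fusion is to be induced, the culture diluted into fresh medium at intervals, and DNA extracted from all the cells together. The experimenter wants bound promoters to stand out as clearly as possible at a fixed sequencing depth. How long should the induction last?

Bulk editing measures the share of DNA copies that carry an edit at harvest. Write it as f(t) = E(t)/N(t), where E counts edited copies of a site and N counts all copies. At depth D, the expected number of edited reads is D × f(t), so the best harvest time maximizes f.

Inheritance preserves an edit within a lineage, but it does not fix that lineage's share of the culture. Nothing therefore requires f to keep rising. For LasR–AIDΔ in Pseudomonas aeruginosa lacking uracil-DNA glycosylase, f peaks at approximately 24 h and is smaller after longer induction and passaging. Waiting longer there buys fewer edited reads.

The formula cannot locate a maximum in another system, so begin with 24 h and measure around it. Estimate f from bulk Sanger traces of two or three detectably edited known targets, in three independent cultures, at 12, 24, 36 and 48 h, keeping pellets throughout. Count a decline as real when it exceeds replicate scatter. Then genome-sequence the pellets from the earliest time at which f is maximal.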